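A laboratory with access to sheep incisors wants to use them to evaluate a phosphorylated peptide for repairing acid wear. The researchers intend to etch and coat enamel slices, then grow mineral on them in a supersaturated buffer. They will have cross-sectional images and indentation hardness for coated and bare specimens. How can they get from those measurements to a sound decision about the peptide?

Mineral grown on enamel records the combined action of a coating and the surrounding liquid. On etched bovine enamel, two related peptides yield ordered repair in artificial saliva but disordered deposits after three days in remineralization buffer. The procedure follows from that fact.

First, a disordered deposit in buffer has two readings: the coating is ineffective, or it is effective in another medium. That ambiguity is known for cattle enamel and should be allowed for in sheep. It could stem from spontaneous precipitation or from a lack of growth modifiers, but neither is demonstrated, so diluting the buffer cannot be assumed to resolve it.

Second, the test should therefore use conditions in which working coatings are known to show themselves. Apply 25 µM preassembled peptide to etched slices for 12 hours, then incubate at 37 °C in commercial artificial saliva, refreshed daily. Gladness works on bovine enamel, and other formulations remain unconfirmed. Since order is only emerging at three days and layers are compact at six, allow six days.

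Third, mineral can accumulate without repairing anything. Diffraction peaks and calcium or phosphate uptake are thus insufficient. Require an ordered layer in cross-sectional scanning electron micrographs, together with hardness recovery by nanoindentation.

Fourth, recovery needs a scale. Etched-only enamel marks the bottom and sound enamel the top, giving

fraction recovered = (treated hardness − etched-only hardness)/(sound hardness − etched-only hardness).

Incubate uncoated and unmodified-peptide controls as well. By analogy with bovine enamel, look for most of the loss to return with an effective coating, allowing for wide scatter, and almost none with controls.

Finally, a new species makes failure harder to interpret, so include a known effective coating if possible. To find out whether buffer is usable too, run coated and bare slices in both media for six days, and keep it only if coated slices alone gain an ordered, hard layer there.

Advance the peptide if it repairs enamel and the controls do not. Reject it for these conditions if it fails in saliva while another coating succeeds alongside it.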